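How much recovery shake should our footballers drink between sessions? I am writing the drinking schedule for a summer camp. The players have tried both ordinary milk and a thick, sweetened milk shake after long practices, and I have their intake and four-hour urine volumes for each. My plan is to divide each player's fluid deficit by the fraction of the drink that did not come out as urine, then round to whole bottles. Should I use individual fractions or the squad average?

Fix the fractions first, because they count stool water as retained. After hard exercise, concentrated milk drinks can be malabsorbed even without known lactose intolerance, so your schedule could overrate the shake and leave players short.

Retest both drinks, weighing stools. For each player, subtract urine, stool water (stool mass × 0.75–0.90), and sweat and breathing losses from the water drunk, then divide by the water drunk. Until then, treat your fractions as upper bounds and ask about diarrhoea. Test the final serving too, since a larger dose may be absorbed less completely.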